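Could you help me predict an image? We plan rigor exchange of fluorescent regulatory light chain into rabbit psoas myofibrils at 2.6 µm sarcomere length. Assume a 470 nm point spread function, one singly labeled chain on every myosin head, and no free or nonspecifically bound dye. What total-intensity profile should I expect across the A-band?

Your label enters a lattice that is more crowded in some places than others, and hard-to-reach sites tend to fill last. At around 30% replacement, this probably explains why light chain can be brightest near the filament center, outside overlap. Not every lab sees that, so a partial exchange calls for checking densities and inferring structure from normalized orientation.

But the bias requires sites left unlabeled, and you specify a label on every head. The order in which they filled no longer matters.

Simply convolve the distribution of heads with your point spread function. Expect a broad band whose tips fade through blur, with the central bare zone smoothed into a shallow dip.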